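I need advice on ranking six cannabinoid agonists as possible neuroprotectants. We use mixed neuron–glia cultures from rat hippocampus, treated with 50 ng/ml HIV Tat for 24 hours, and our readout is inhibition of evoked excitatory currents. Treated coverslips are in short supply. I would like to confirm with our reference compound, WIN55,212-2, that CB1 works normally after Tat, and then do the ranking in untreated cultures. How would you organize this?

Most people would run WIN curves with and without Tat, see them overlap, and move to untreated cells. That could give you the wrong ranking. At these synapses, at least one variety of Tat changes neither WIN's potency nor its maximum, yet strips THC of most of its effect and shifts the 2-AG curve about fourfold to the right. A candidate that looks good in healthy cells could therefore fail after exposure.

Other laboratories have had mixed outcomes, so spend your first treated coverslips finding out what happens in yours.

1. Compare Tat and vehicle sister cultures at 0.1 Hz with three agonists. Use 1 µM THC, plus WIN and 2-AG at their half-maximal concentrations in controls. Begin looking around 8 nM for WIN and 0.4 µM for 2-AG. Normal WIN inhibition alongside a weaker response to either other drug means your reference compound is hiding something.

2. Obtain full 2-AG curves at 0.5 Hz, with points below, between and above 0.4 and 1.6 µM, where the control and treated midpoints are expected. Do not economize by using one saturating concentration, which still inhibits well after Tat. Extend THC across 0.1–1 µM at 0.1 Hz, and complete the WIN curve to confirm any mismatch.

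3. If the loss is confined to 2-AG, pretreat both groups with 1 µM JZL184 for 24 hours and try 0.2 µM 2-AG. Disappearance of the gap suggests accelerated breakdown. A remaining gap, as occurs with Tat, counts against monoacylglycerol lipase.

4. If CB1 function is reduced, measure every candidate's EC50 and maximal inhibition in treated cultures. Do not exempt the high-efficacy compounds. Efficacy probably explains why WIN escapes, but others have not been shown to share that protection.

Rank in untreated cultures only if WIN, 2-AG and THC all respond normally after Tat. Otherwise, prepare more treated coverslips and choose your leads from those.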